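How many things does one mutation break? An influenza polymerase mutant that cannot grip RNA caps moves unusually fast in the nucleus, suggesting that caps normally restrain it. But it also loses contact with the host's transcription machinery, which probably explains some of the speed.

Likewise, mutating a bacterial small RNA to break one contact with a messenger can break a second that uses the same bases. Repairing only the intended site then fails, and real pairing gets dismissed. In both cases, two losses are read as one.

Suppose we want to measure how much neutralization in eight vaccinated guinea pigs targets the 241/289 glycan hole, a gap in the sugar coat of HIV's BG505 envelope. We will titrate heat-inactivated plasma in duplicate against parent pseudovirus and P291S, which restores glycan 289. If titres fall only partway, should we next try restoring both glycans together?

Either version asks one altered protein to identify a target. Since neighbouring sites share surface, a change aimed at one can disable another. P291S corresponds to the polymerase or RNA mutation, and its unintended casualty is the adjacent C3/V4 epitope. Antibodies directed there would be counted toward the hole, presumably with the double knock-in too. Unlike the RNA case, the error is a false positive.

Even complete escape by P291S cannot establish hole specificity. Next, test the 241, 289 and 465 knock-ins separately, alongside mutants at glycans 339 and 392 and residues 357–360, flagging titres below half the parent's. Loss at 241 with C3/V4 mutants tolerated supports the hole, although fusion-peptide antibodies need excluding. Loss at 357–360 plus 339/392 dependence, with 241 tolerated, supports C3/V4. Loss at 357–360 and 465, with 241 and 289 tolerated, tentatively supports C3/465. If only the 289 knock-in escapes, report "P291S-sensitive, epitope unresolved."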